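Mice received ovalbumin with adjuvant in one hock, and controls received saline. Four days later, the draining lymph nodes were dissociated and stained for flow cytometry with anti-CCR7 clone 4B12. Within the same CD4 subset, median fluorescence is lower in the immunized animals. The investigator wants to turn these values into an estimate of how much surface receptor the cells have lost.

Start with what produces fluorescence. A cell carries R surface receptors, but bound chemokine, especially CCL19, hides a fraction f from 4B12. The background-subtracted median is therefore roughly S = kR(1 − f), where k reflects staining conditions. If immunization raises local CCL19, S can fall while R stays constant.

Separating R from f requires a second measurement with ligand removed. Split every mouse's fresh, cold suspension, including controls. Give one aliquot ice-cold 0.2 M acetic acid with 0.5 M NaCl, and mock-wash the other. Immediately neutralize with excess cold buffered medium, wash twice, and stain identically in the cold, with viability dye and fluorescence-minus-one controls.

Now S(acid) ≈ kR, so compare groups on that value, reporting both signals. Division gives the rough index f ≈ 1 − S(mock)/S(acid).

If immunized samples rise to match washed controls, masking is likely. Falling controls suggest acid damage, while a remaining gap calls for permeabilized staining and mRNA measurement.

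Evidence for masking is limited and mixed, so first check that loading control cells with CCL19 on ice dims them. Pilot 15–60 seconds of acid, choosing the shortest exposure that restores staining while preserving viability, lineage markers and unloaded cells' signal.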